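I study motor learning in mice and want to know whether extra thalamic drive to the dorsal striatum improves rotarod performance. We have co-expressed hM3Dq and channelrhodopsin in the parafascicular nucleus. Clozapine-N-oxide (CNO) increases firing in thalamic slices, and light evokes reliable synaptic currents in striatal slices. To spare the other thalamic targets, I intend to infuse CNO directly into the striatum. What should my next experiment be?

A receptor that increases firing at the cell body can still shrink synaptic currents when engaged at the terminal. Gq-coupled receptors can move release either way, and hM3Dq can remove about a third of the evoked current at rat ventromedial prefrontal synapses in the basolateral amygdala. Support for this is limited and varies between laboratories, so your next experiment should determine what your synapse does.

Use striatal slices containing no thalamic cell bodies. In picrotoxin at −70 mV, evoke submaximal currents of about 100 pA with paired flashes, 50 ms apart, twice a minute. Follow a stable five-minute baseline with 10 μM CNO. Using the final five minutes, compute 100 × (CNO − baseline)/baseline and apply a two-sided test.

Also divide the second amplitude by the first. A rising ratio alongside a falling first response points to less release. Repeat everything in mice expressing only channelrhodopsin, where both measures should hold steady.

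Only an increase justifies describing the infusion as extra drive. With a decrease, your rotarod experiment could be testing a weakened input.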